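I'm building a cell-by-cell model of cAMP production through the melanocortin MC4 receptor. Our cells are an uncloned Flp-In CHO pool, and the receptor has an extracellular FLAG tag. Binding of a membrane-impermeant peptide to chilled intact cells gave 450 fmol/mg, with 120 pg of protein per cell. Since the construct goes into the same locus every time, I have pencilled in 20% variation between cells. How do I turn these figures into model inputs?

Leave that 20% open until you have seen the cells stained. A common locus and drug resistance do not guarantee similar receptor levels. Some receptors express evenly, while others give anything from undetectable to very high levels within one pool. The evidence is qualitative and does not tell us how often or why. In a mixed pool, your draft would include too many responsive cells and give each too few receptors.

1. Fix the average. M = 0.602 × Bmax × protein per cell = 0.602 × 450 × 120, or about 32,500 receptors.

2. Measure the shape, which matters most. Stain chilled live cells for FLAG and run flow cytometry, defining negatives with parental CHO cells. If you use imaging, count nuclei so that dark cells are included.

3. Match the compartment. Your ligand reports surface sites, so use the live stain. Permeabilised cells show total receptor, which can be substantial even in surface-dim cells.

4. Build the inputs by resampling background-corrected intensities scaled to average M. Alternatively, set the negative fraction f to zero receptors and give the remainder a mean m = M/(1 − f). For lognormal positives with coefficient of variation c, use σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

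5. If staining must wait, keep M constant and cross f = 0, 0.25 and 0.5 with c from 0.35 to 1.5, alongside your narrow case. These are trial settings. Repeat with a few receptors on the negatives, because undetectable amounts may still signal. If the cAMP conclusions move, measurement is essential.

6. Verify the simulated mean, negative fraction and upper tail. If possible, co-stain FLAG and phospho-CREB, comparing positive and negative cells within each well.

Should you need more uniform cells, sorting the brightest tenth can help, but repeat both binding and staining afterwards. Adding a signal peptide may raise expression without evening it out.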